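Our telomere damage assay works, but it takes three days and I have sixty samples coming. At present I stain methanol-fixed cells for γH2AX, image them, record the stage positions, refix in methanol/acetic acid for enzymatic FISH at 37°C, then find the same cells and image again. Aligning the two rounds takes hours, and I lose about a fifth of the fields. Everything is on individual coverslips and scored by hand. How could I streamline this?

Try dropping the first imaging round. Methanol/acetic acid extracts histones, but completed γH2AX staining can survive it. Finish both antibodies, refix (1:1, 20 minutes, −20°C), run your FISH and image once, with nothing to align. Skip PFA, which may hinder enzyme access.

Survival varies between labs, so first compare γH2AX counts before refixing and after FISH, including mildly damaged cells. Contrast and measured colocalisation can fall, so set thresholds on fully processed samples and use one protocol throughout.

If foci are lost, a telomeric PNA probe takes about a day:

1. Fix in 4% PFA for 10 minutes and permeabilise with 0.5% Triton. Samples already in methanol should also work.
2. Block, then stain with an hour each of primary and Alexa Fluor secondary.
3. Postfix in 4% PFA for 10 minutes so that the antibodies survive denaturation. Omit the methanol/acetic acid.
4. Dehydrate through 70, 90 and 100% ethanol and air dry.
5. Add roughly 100 to 200 nM Cy3 PNA probe in 70% formamide, 10 mM Tris pH 7.2 and 0.5% blocking reagent. Denature at 80°C for 3 to 5 minutes and hybridise for two hours at room temperature.
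6. Wash twice for 15 minutes in 70% formamide with 10 mM Tris, then in PBS, and add DAPI.

Either way, use multiwell slides (heat tolerant for PNA), collect automated z-stacks and score colocalisation in CellProfiler, checking a subset by hand. Before committing all sixty, compare old and new methods on a positive and a negative control, and include those in every batch.

If heat weakens γH2AX, try tyramide detection, which deposits the label covalently. You could also replace FISH with a TRF2 antibody, provided your treatment doesn't displace TRF2.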